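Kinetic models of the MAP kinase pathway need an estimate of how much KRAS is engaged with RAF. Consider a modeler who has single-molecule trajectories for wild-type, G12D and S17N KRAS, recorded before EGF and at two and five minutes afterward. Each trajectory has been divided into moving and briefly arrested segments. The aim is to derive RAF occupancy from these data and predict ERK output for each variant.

Arrested time must be divided among partners before it enters the model. Equating it with RAF occupancy counts activator binding as output, and can predict the strongest ERK signal for inactive S17N. Use the approximation

T = p(free)f(free) + p(SOS1)f(SOS1) + p(RAF)f(RAF),

where T is the total arrested fraction, the p values are time shares summing to one, and each f is that state's arrested fraction.

The SOS1 term matters most here. In stimulated cells, f(SOS1) can be around twice f(RAF), so time spent on the activator counts double. S17N binds SOS1 tightly and effectors poorly, which is probably why its T can surpass those of G12D and wild-type.

Estimate the bound-state f values by tracking SOS1 and BRAF at each time point, and approximate f(free) from starved wild-type. One T cannot determine both occupancies, so constrain them with two-color colocalization and GTP pull-downs. Only p(RAF) should drive ERK.

Support for this effect varies among laboratories, and weak SOS1 recruitment may remove it. Check the term by depleting SOS1 in the cells being modeled.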